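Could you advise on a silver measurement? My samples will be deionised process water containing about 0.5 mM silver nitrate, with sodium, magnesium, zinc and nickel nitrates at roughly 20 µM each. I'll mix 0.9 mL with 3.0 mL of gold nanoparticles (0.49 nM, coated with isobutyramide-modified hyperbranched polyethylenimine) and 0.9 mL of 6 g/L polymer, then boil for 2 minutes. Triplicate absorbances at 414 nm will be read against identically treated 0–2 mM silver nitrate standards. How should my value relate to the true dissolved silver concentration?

I'll begin with where the signal comes from. On heating, the amine-rich polymer reduces silver ions, and the metal deposits on the gold seeds, giving a silver plasmon band near 414 nm. After dilution to 4.8 mL, I get about 94 µM silver, 3.75 µM of each other metal and 1.1 g/L of added polymer.

Could those other metals be mistaken for silver? Sodium and magnesium will not be reduced in water, and zinc and nickel are far too difficult to reduce for these mild conditions. Zinc and nickel can bind the amines, but together they amount to only 7.5 µM, against roughly millimolar amine sites, so they cannot appreciably deplete the polymer. Nickel-amine complexes absorb so weakly that their contribution would be around 0.0001 absorbance units or less, which is negligible beside a silver plasmon band. These concentrations are also far too low to aggregate polymer-protected gold. Since the salts are nitrates in deionised water, I see no significant halide or strong ligand to withhold silver either.

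I also consider that this polymer is thermoresponsive and can turn cloudy when hot, adding scatter at 414 nm. That clouding reverses on cooling, and the standards contain the same polymer and get the same heating. It would matter only if tubes were read while still warm or at different temperatures, so I would let them all reach room temperature first.

I expect your value to match the true dissolved silver concentration, about 0.5 mM, within ordinary assay precision and with no appreciable bias from the other metals. Read it from the standards bracketing that level, in case the curve flattens towards 2 mM. Because the standards undergo the same dilution, no further dilution correction is needed.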